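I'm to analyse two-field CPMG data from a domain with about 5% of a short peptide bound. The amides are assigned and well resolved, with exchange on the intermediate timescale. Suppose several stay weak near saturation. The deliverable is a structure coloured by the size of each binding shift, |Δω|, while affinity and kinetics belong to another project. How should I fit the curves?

Overlap is the usual fear in residue mapping, but these peaks are resolved.

What makes me pause is that the ordinary fit imposes equal free and bound R2, and a false constraint gets paid for by whatever floats. A polymerase's tidy saturation curve can likewise misstate affinity, possibly because the model omits a second nucleotide. My weak peaks could well mean exchange among bound conformations, raising bound R2. The fit would then lower the population and could inflate Kd about tenfold. Anyone after affinity should fix the population from a titration and float bound R2.

To hurt me, though, the error has to reach something I report. The |Δω| values come out right even when the population is wrong in this way, and they are all my figure uses. I'll run the ordinary two-state fit across both fields and colour the structure by |Δω|.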